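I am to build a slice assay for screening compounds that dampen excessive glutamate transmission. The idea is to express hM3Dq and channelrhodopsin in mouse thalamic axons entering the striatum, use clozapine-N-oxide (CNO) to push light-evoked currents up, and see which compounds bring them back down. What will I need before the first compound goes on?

Everything rests on CNO raising the current, and I can't assume it will. At ventromedial prefrontal terminals in rat basolateral amygdala slices, stimulating hM3Dq can leave responses about a third smaller. That is another synapse, and labs disagree on the outcome, but it gives me good reason to check mine. Otherwise I might screen against a pathway that is already depressed.

I need mice with channelrhodopsin alone as well, and about six weeks for expression. I'll cut slices that exclude the thalamic cell bodies and record submaximal currents of about 100 pA at −70 mV in picrotoxin. Five steady minutes will serve as baseline. Then I'll add 10 μM CNO, average the closing five minutes, and compute 100 × (CNO − baseline)/baseline.

Alternating the two groups on the same clock matters most. Should the controls move too, vehicle alone will distinguish rundown from an off-target action.

I'll hold the compounds back, and build the assay on hM3Dq only if the current grows exclusively in slices carrying it.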